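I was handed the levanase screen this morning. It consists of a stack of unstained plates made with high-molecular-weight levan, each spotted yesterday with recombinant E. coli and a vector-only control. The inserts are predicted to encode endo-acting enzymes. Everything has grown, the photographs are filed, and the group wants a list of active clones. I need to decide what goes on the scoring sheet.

These zones form as enzyme reaches the agar and cuts levan, changing how it scatters light. Incomplete digestion can increase the haze, so listing only cleared spots could lose strong producers. I will give cloudy and clear zones separate columns and shortlist both. Because the pattern has little testing behind it, I will melt zone, border, distant and control plugs at 100°C and examine 0.5 µL of each by silica thin-layer chromatography. Uncut levan stays at the origin. A ladder of short fructans confined to the zone and border will support a positive call.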